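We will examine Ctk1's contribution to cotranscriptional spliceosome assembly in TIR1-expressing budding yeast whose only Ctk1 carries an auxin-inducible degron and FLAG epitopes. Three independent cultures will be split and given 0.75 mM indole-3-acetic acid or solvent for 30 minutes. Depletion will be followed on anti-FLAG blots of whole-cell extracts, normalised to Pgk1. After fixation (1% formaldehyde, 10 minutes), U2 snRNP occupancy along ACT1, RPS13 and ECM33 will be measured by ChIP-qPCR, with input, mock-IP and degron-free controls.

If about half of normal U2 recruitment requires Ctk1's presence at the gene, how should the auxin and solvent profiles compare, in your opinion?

Your blot reports total Ctk1, whereas the experiment depends on Ctk1 at these genes, so a protected chromatin-bound pool could in principle hide the effect. However, that pool would have to maintain much of normal occupancy while the bulk protein disappeared. Ctk1 associates transiently with elongating polymerase, which crosses these genes in roughly a minute, and auxin-induced degradation works well in the nucleus. Thirty minutes allows many rounds of exchange, so strong depletion on the blot should mean strong depletion at the genes.

U2 ChIP measures snRNP crosslinked near DNA, largely while bound to nascent RNA, so reduced transcription could lower it even if Ctk1 had no role in recruitment. Auxin itself can dampen TORC1 signalling, which matters most for RPS13, but auxin-treated degron-free cells would reveal that. Ctk1 is not required for bulk elongation, so brief depletion is unlikely to halve polymerase density on all three genes. Rpb3 ChIP on the same chromatin would confirm this.

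I would therefore expect the auxin profiles to reach about half the solvent height, after input normalisation and subtraction of mock-IP background, or slightly more than half if some Ctk1 remains. Both should be low near the promoter, with the clearest separation at the usual U2 peak around the 3′ splice site and into exon 2. Degron-free cells should show little change. If Ctk1 contributed nothing, the auxin and solvent profiles would roughly overlap despite loss of the FLAG band.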